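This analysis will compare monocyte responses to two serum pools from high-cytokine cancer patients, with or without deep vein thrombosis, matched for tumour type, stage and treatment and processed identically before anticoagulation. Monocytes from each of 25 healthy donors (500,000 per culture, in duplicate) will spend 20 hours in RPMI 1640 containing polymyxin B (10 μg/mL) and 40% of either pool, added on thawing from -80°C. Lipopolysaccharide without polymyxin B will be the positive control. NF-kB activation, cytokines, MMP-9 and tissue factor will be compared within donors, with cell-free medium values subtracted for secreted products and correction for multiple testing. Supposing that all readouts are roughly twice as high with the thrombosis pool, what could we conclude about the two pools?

I'll start with the activating material in the patients' blood. During clotting, fibrinogen and some vesicles stay behind in the clot, while platelets release their own mediators. What survives is pooled, frozen and thawed, so I am comparing serum activity, which may differ from activity in circulation. Both pools take the same route before any anticoagulant is given, so handling offers no obvious reason for a difference.

Next the serum meets the monocytes. Could 40% freeze-thawed serum from other people activate them by itself? It could raise the baseline, but each donor's cells receive the same proportion of identically treated serum in both arms. A shared additive background would tend to shrink the ratio, and a peculiar donor incompatibility is unlikely to produce a doubling across 25 donors. A healthy serum pool would show how far both are above normal, but this comparison doesn't need one. Stray endotoxin would have to be unevenly distributed and also escape polymyxin B, which seems unlikely with identical processing.

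Then I follow the products into the assays. Patient cytokines and MMP-9 remain in the supernatant and could be counted as monocyte output. The cell-free subtraction handles most of that, though imperfectly, because cells also consume cytokines. Some serum tissue factor might likewise stick to the cells on vesicles. But those errors would have to produce a similar doubling in several different analytes, and passive carryover would still not explain NF-kB activation inside the cells.

I would conclude that the thrombosis pool has greater net monocyte-activating activity under these conditions, eliciting roughly twice the inflammatory and tissue factor response. That needn't mean twice the concentration of any mediator. The 25 donors show that the difference between these two pools holds across responders, although it doesn't tell me how many patients contributed the activity, or whether it preceded or followed their thrombosis.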